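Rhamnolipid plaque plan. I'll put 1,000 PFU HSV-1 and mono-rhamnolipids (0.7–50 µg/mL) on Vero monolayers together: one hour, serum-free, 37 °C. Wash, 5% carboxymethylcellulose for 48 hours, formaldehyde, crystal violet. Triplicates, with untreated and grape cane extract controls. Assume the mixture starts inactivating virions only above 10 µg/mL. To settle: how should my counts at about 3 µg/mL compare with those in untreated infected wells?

The surfactant touches the cells as well as the virus, with no serum to bind it, so injury to the monolayer could lower plaque counts and look like antiviral activity. For that to matter here, 3 µg/mL would have to harm Vero cells within an hour. That is only about 6 µM, roughly tenfold or more below the concentrations at which mono-rhamnolipids form micelles and typically damage mammalian membranes. It is also too little to disable the viral envelope, by the stated assumption, and cells can repair their membranes whereas virions cannot. The wash then removes the surfactant before the 48 hours of plaque growth. Toxicity deserves attention near 50 µg/mL, but should not affect this dose.

Counts at 3 µg/mL should therefore match the untreated infected wells, at about 100% of control within triplicate scatter. The dose is about threefold below the inactivation threshold, so expect plaques of normal size in an intact, evenly stained monolayer, with counts starting to fall only above 10 µg/mL.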